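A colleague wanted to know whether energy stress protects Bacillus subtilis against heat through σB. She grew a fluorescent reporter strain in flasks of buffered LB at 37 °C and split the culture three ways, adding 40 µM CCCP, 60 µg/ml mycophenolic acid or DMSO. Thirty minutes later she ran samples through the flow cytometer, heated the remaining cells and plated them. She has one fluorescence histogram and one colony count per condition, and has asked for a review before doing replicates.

The shared 30-minute treatment needs to change, because it catches the two responses at very different stages. CCCP blocks ATP production directly and gives a brief response that is half-maximal in about 20 minutes. Mycophenolic acid depletes guanine nucleotides, which probably explains why it takes about 190 minutes to get halfway and then stays high. Her mycophenolic acid sample was therefore heated before much priming could occur, and a lack of protection would say little about σB.

Those timings come from a mother machine. Bulk cultures also respond slowly to mycophenolic acid, but she should establish her own schedule as follows.

1. Start with uniformly exponential cultures and measure baseline fluorescence. Dilute as needed into warm medium containing the same treatment, since entry into stationary phase also activates σB. Flasks have no tubing delay, so drug addition is time zero.
2. Run a pilot without heat. Sample CCCP every 5–10 minutes through its peak, and follow mycophenolic acid for at least ten hours.
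3. For each drug, calculate (mean signal − baseline)/(maximum − baseline) over time.
4. Heat the mycophenolic acid culture once that fraction stays above about 0.9. Six to eight hours is a provisional estimate, and late is safer than early. Heat the CCCP culture at its measured peak.
5. Score mycophenolic acid induction by averaging four to six plateau samples taken just before heating and subtracting baseline. Check that they show no upward trend. Compare means with and without dying cells, using only measurements made before heating.
6. Give each drug a time-matched DMSO control and a ΔrsbP control. Record growth, because hours of nucleotide depletion could change heat survival independently of σB, and express survival relative to unheated samples.

She should repeat the pilot if she changes the dose or moves to a flow device.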